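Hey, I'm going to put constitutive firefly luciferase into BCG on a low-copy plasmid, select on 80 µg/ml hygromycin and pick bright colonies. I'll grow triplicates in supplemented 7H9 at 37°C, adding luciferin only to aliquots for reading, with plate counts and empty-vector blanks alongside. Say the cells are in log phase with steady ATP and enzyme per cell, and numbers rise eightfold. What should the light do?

I'd expect light to equal cell number times output per cell, so with ATP and enzyme steady, I need to see whether anything else becomes limiting. Eightfold is three doublings, roughly three days for BCG. Luciferin only meets the aliquots, so it can't decay or be consumed in the cultures during that time.

Could a denser aliquot run out of substrate? As a rough estimate, 100 µl at 0.5 mM holds 50 nmol of luciferin. Ten million cells with a thousand to ten thousand enzymes each, turning over at most about once a second, would use only 0.001–0.01 nmol a minute. Entry through the mycobacterial envelope may limit brightness, but it does so equally per cell if pH and reading delay stay the same. The aliquot also holds roughly 20 nmol of oxygen, against respiration of perhaps 0.01–0.1 nmol a minute. Neither supply should run out during a prompt reading.

Then I'd think about whether the measurements stay proportional. Scattering in a shallow well at log-phase densities should cost only a modest fraction of the signal, and detector saturation would show up if a diluted aliquot failed to scale. BCG clumping could make plate counts underestimate cells, but it would need to worsen substantially between samples to distort the fold change. With the usual Tween and mixing, I wouldn't expect that over three doublings. Plasmid loss is already excluded as a meaningful effect by the steady enzyme per cell.

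So I'd expect the light to rise about eightfold after subtracting the empty-vector blank, tracking the plate counts with roughly constant light per CFU. That is about 0.9 log units, and a log-log plot of light against CFU should have a slope near one. Picking bright colonies sets the starting brightness without changing that ratio.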